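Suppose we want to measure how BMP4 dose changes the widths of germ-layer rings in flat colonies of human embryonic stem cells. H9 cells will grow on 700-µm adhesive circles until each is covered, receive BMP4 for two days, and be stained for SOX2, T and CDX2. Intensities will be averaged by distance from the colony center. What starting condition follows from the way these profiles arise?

The usual approach is to start from confluent discs, and its flaw appears when the goal is a central protrusion. Aggregate-seeded H9 cells that fill 350-µm islands before SB431542/CHIR99021 induction mostly form domes, usually with correct markers, so those cultures are induced before they fill. To see whether that matters here, work from how a ring profile is made.

1. A cell at radius r in a colony of radius R lies a distance d = R − r from the edge, and its response to BMP4 depends on that distance.
2. The profile I(r) is the mean intensity of all cells at radius r. Taking this mean assumes that those cells occupy equivalent positions.
3. A partly covered island has an irregular boundary, so equal r need not mean equal d, and averaging blurs the rings. A full disc supplies the assumed geometry.
4. Ring widths are read from I(r) in a flat colony. No step requires a protrusion.

Confluence is therefore the right starting point for this assay. Let the circles fill, add BMP4, and compare ring widths across doses.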